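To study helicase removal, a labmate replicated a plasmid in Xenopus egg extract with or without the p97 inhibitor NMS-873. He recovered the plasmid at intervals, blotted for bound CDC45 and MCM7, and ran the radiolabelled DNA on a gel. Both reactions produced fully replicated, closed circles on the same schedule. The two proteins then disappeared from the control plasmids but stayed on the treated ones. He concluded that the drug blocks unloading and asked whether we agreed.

The closed circles appeared on time in both reactions, so the forks finished their work. In cultured cells, hours of p97 inhibition can apparently halt every phase while leaving the DNA histogram unchanged, and one must follow cells labelled with EdU beforehand to see whether they move. This extract contains no population of cycling cells, and its gel shows completion directly. Stalled forks therefore cannot explain the retained proteins. He should normalise the bands to recovered plasmid, compare them across replicate reactions, and report the unloading defect as he proposed.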